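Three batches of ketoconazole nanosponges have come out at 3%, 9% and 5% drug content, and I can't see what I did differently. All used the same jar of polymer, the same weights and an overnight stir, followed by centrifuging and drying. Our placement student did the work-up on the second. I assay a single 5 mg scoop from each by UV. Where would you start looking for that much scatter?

I'd start with the work-up. Ketoconazole barely dissolves in water, so free crystals spin down with the polymer, and differences in spinning, rinsing or which layer was kept can easily triple the content. Have the student and whoever did the others each demonstrate their steps. The 9% may simply contain more free drug.

First, though, rule out sampling, since one 5 mg scoop can mislead. Grind and mix each batch, then extract three 20 mg portions in methanol, reading clarified extracts against a polymer blank. If the batches converge, it was sampling or extraction. If they stay apart, check for crystals by DSC, melting near 150 °C.

Then fix the spin, retained fraction and rinse volume in writing, and dry to constant weight. If scatter persists, load by solvent evaporation, which discards nothing. Or, if the polymer tolerates ethanol, soak it in a concentrated, clear ethanol solution of the drug and filter, which avoids undissolved crystals and may raise loading too.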